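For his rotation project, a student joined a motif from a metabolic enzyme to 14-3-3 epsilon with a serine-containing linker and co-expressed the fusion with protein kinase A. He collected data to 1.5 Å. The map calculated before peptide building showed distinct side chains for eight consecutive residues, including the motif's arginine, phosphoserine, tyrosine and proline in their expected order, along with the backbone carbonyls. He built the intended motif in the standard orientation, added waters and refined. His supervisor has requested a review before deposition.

The assignment is sound, and he can proceed toward deposition. Fusions made in this way deserve extra scrutiny at resolutions worse than about 3.5 Å. There, featureless density may hide a phosphorylated linker serine bound backwards, with its phosphate sitting just where the intended one would. Resolving that doubt requires following the tether and refining alternative registers and directions.

His map already answers the question. At 1.5 Å, the side chains identify the segment, and the carbonyls establish which way it runs. These features appeared before he added any peptide, so they were not inherited from his model. A reversed linker would not produce the motif's distinctive residues in the right order around the phosphate. Even if some linker serines are modified, they are not the occupant he has built.

The remaining work is routine. He should check rotamers, backbone geometry, waters and residual difference peaks in every groove, leave invisible linker residues unmodeled, and prepare an omit map figure. There is no reason to delay for reversed models or a redesigned fusion.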